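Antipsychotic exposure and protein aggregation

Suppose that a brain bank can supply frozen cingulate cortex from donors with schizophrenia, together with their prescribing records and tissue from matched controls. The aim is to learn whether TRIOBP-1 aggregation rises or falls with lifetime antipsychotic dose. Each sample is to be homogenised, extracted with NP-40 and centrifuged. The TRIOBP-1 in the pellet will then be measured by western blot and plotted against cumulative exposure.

The washes can determine the direction of this result. TRIOBP-1 binds actin, and in some human cortex samples its signal in mildly washed pellets is roughly halved in schizophrenia. Stringent pellets give the opposite answer, with a band far more often in patients than in controls. An NP-40 pellet could therefore suggest that medicated donors have less aggregate when they probably have more.

The stringent pellet is the better guide because, in rodent brain, it loses detectable actin while keeping aggregated DISC1. Mild pellets keep both.

Working at 0–4 °C, wash the Triton-insoluble material twice in 1.6 M sucrose with 0.5% Triton X-100. Rotate it for 16 hours in 1 M NaCl with DNase I, magnesium and calcium, then wash once without enzyme and twice in 0.5% sarkosyl. Spin these washes at 130,000 × g for 45 minutes, and dissolve the residue in 8 M urea with 1% SDS.

Once pilot tissue shows actin removed and a known aggregate retained, score the cingulate bands blind as present or absent, and relate those scores to lifetime dose.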